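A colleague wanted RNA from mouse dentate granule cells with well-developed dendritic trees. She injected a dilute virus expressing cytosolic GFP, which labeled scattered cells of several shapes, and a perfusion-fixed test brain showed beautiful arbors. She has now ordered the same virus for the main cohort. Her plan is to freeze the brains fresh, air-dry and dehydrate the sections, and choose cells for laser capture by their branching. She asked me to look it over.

I would change the construct before injecting. Fixation held GFP in place in her test brain. In unfixed tissue, freezing and thawing damage membranes, and GFP vanishes during air-drying, apparently by leakage. Farnesylated GFP also fails, and a nuclear label hides the branches.

She should use eNpHR3.0-YFP or ChR2-YFP, with no intervening 2A or IRES. These multipass transmembrane fusions still outline somata and dendrites after dehydration. The evidence is qualitative, so her next pilot should follow the whole unfixed procedure. She should also consider whether a working pump or channel could affect her transcripts.

I recommend labeling about 10% of cells, cutting at 10–12 µm and air-drying for five minutes. Slides then get 30 seconds each in 75%, 95% and 100% ethanol and one minute in xylene. At 40×, she should promptly capture 100–300 somata per sample.

If somata alone would do, she could first try keeping her reporter by embedding fresh and holding sections frozen until rapid dehydration. Dendrite visibility is untested with that handling, so her question calls for the fusion.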